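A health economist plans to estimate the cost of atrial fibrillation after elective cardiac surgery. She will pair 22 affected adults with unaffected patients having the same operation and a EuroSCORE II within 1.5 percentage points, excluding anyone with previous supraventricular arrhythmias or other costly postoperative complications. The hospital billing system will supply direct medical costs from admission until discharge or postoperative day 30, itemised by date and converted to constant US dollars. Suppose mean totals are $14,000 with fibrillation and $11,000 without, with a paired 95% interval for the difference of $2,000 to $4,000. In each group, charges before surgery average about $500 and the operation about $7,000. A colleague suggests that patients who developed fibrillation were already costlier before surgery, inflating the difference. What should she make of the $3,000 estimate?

The colleague's suggestion is possible in principle, because the totals run from admission and matching on operation and EuroSCORE II does not guarantee equal spending before surgery. Patients who later developed fibrillation could have needed more tests or longer preoperative stays. For that to explain the result, however, their preoperative costs would have to exceed those of their partners by a substantial part of $3,000.

The dated bills show that they did not. Both groups averaged about $500 before surgery, so that period contributes essentially nothing to the difference. Even if the unaffected patients had incurred no preoperative costs at all, it would account for only a sixth of the gap. The operations also cost the same, about $7,000 in each group, so more expensive surgery is not the explanation either.

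Subtracting these shared $7,500 leaves postoperative costs of about $6,500 with fibrillation and $3,500 without. The whole difference therefore arises after surgery, which is when the arrhythmia would add monitoring, drugs, cardioversion and days in hospital. The patients also had the same operations and similar predicted risk, and those with other costly complications were excluded, which supports linking the extra spending to fibrillation.

She should keep the estimate and show the breakdown by period to answer her colleague. Among these elective patients without other costly complications, postoperative atrial fibrillation was associated with about $3,000 more in direct hospital costs per patient through discharge or day 30 (95% interval $2,000 to $4,000), roughly 27% above the matched patients' total. Preoperative costs did not inflate that figure.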